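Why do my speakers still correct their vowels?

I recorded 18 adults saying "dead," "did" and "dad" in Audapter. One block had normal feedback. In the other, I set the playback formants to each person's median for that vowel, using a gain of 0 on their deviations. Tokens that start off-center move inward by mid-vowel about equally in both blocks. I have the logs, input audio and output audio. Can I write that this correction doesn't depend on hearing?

Not yet, because your speakers may still have heard much of their deviation. Audapter filters real speech using imperfect formant estimates, and the errors matter when the thing being cancelled is so small. Gain 0 can leave roughly half. Your logged targets show only what you requested.

Run both recordings through an independent offline tracker. Average formants over 40–60% of the vowel, and separately over 5–30%, since correction would draw on early feedback. Convert F1 and F2 with c = 1200 × log2(F / baseline median), using offline medians for each speaker, vowel and window. Then calculate D = sqrt(c1² + c2²) per trial and R = mean heard D / mean produced D per speaker.

Your normal block should give R near 1. Inspect the tracks too, because offline errors and constant offsets can inflate R.

If substantial deviation remains, report R and say that this reduction did not detectably change centering. Whether such leftovers are audible is untested, but claiming independence requires negligible heard deviation from early in the vowel.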